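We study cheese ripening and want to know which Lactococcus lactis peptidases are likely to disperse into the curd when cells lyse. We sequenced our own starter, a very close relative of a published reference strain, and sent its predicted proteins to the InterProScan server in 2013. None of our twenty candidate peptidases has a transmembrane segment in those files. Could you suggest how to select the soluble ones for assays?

Your starter's closeness to a reference strain stands out, because many of its proteins probably matched UniProt exactly even though you sequenced them yourselves. In 2013, such matches could come back without helix predictions, reportedly owing to licensing, so your candidates remain unclassified.

Feed the twenty original sequences straight into TMHMM and SignalP, and prioritize complete proteins for which those runs reveal no anchor. The warning rests on limited experience, so also look up a well-conserved membrane transporter in your old files. If it lacks helices too, the archive was very likely affected.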